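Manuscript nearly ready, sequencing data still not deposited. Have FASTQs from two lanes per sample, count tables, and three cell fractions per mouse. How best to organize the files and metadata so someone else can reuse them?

Submit to GEO, which passes the FASTQs to SRA. Start now, since you can keep the record private and get a reviewer token.

Make each mouse and fraction combination one sample in GEO's metadata spreadsheet, listing both lanes under it so nobody mistakes them for replicates. Keep the gzipped files separate, with names like M01_neuron_L001_R1.fastq.gz, and record MD5 checksums.

Give mouse ID its own field so others can pair the fractions, alongside fraction, sex, age, strain, treatment and batch. Describe the separation, library kit, strandedness, genome build, annotation and software versions.

Include one raw count matrix with lanes summed, stable gene IDs as rows and columns exactly matching the sample names. Archive your code on Zenodo, and cite its DOI and the GEO accession in the manuscript.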